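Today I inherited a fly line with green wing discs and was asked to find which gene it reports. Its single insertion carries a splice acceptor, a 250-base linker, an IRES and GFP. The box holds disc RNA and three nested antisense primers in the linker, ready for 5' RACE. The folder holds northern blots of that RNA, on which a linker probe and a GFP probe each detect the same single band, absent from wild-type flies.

My first job is to establish that the mature reporter transcript contains the primer sites. With a linker and IRES in front of GFP, fluorescence alone cannot tell me that. A host exon can splice to a cryptic acceptor just before the reporter, discarding the linker while the tissue still glows. Linker primers would then find nothing, or only a minor isoform, and I would need primers inside GFP.

The blots settle it for this line. The only detectable GFP transcript also hybridizes to the linker probe. A substantial bypass would have given a GFP band that the linker probe missed. I will use the primers in the box, which also spare the reverse transcriptase from crossing the structured IRES.

I will reverse transcribe with the primer farthest from the acceptor, run the outer and inner PCRs, and sequence the products. After trimming the cassette bases, I will map the remainder and check that it ends at a host splice donor. Genomic flanking PCR should then place the insertion downstream of that exon, in the same orientation.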